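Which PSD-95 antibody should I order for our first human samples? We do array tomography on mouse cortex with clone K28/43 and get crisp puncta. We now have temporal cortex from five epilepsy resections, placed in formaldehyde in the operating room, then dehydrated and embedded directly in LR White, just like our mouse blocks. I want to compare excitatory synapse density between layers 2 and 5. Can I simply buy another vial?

Best answer: Yes, reorder K28/43. The time to screen its sibling clones is when your resin sections come from autopsy cortex, where its specific labeling can almost disappear, or from osmium-treated blocks, where it gives dense nonspecific staining. Your samples were fixed at surgery and went from formaldehyde through dehydration into LR White, and this clone labels such human tissue well. Titrate as usual, co-stain serial sections with synapsin, and count puncta that persist across adjacent sections beside presynaptic labeling, excluding lipofuscin. Then compare your two layers as planned.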